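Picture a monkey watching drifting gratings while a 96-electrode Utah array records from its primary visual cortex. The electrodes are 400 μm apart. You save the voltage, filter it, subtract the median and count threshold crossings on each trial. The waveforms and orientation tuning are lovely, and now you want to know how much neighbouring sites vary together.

Even at that spacing, leftover shared background can drive electrodes across threshold simultaneously, inflating correlations behind those lovely waveforms. So whiten across channels before you threshold. Decompose the voltage covariance as EΛEᵀ and multiply the voltages by E(Λ + εI)^(−1/2)Eᵀ, keeping ε small. Mark whitened events beyond 3σ, then estimate the covariance again from the unwhitened voltages without them, so it captures background. Whiten everything with that estimate and detect at about −6σ. The evidence is still qualitative, so check for yourself that submillisecond coincidences fall toward chance while firing rates hold.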